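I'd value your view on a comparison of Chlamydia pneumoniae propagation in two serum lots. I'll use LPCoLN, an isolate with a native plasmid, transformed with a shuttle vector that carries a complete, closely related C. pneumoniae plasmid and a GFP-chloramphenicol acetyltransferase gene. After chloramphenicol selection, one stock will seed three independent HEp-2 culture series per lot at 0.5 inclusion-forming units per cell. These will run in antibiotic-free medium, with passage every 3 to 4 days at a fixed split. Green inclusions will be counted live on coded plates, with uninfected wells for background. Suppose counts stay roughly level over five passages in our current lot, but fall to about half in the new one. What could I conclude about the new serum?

You're counting green inclusions with no antibiotic present, so my first thought is whether the bacteria could be shedding the vector and growing on unseen. For that to explain your result, about half the inclusions would have to go dark within five passages in the new serum, while hardly any did in the current one.

That seems very unlikely. The vector contains a complete C. pneumoniae plasmid, with the replication and maintenance functions that keep such plasmids in chlamydiae without any drug. The native plasmid could compete with it, but selection tends to displace the resident copy because the two share replication machinery. Both arms also start from one stock, so any inherent instability should affect both, and the level counts in your current lot give no sign of it. I see no good reason for a change of serum lot to disrupt plasmid inheritance.

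So I'd take the counts as tracking infectious bacteria. With a fixed split, small differences in yield compound, and a steady decline to half over five passages works out at roughly 13% less per passage. Coded plates guard against counting bias, and agreement among the three series would make culture-to-culture variation a poor explanation.

You can conclude that the new lot supports propagation of this strain in HEp-2 cells less well, by a modest amount per cycle that adds up to about twofold. I'd keep the current lot for serial passage.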